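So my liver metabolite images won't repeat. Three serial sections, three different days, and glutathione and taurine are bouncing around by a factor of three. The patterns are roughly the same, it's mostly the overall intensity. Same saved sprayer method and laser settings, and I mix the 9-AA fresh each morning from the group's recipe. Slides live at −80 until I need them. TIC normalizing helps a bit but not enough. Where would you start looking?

I'd start with how much 9-AA actually lands on the slide. Taurine is chemically stable, so if it rises and falls with glutathione, the coating is a better suspect than degradation. I'd check in this order:

1. Weigh a slide before and after each spray, aiming for gains within about 10 to 15%. A saved method can hide a partial clog, so measure the flow, flush the nozzle and note the humidity.
2. Make sure the 9-AA dissolves fully. Use the same bottle and sonication time, since the free base and hydrochloride behave differently.
3. Standardize thawing. Keep slides sealed until they reach room temperature, desiccate for 20 minutes and spray immediately. A rising ratio of oxidized to reduced glutathione (m/z 611.14 to 306.08) points to handling or storage.
4. Measure a standard spot daily, because laser output and source cleanliness can change at identical settings.

The quickest test is to thaw, spray and run three serial sections together. If they agree, the variation comes from the day, and the weights and standard spot will help separate coating from instrument. If they don't, check section thickness and mounting.

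Some daily variation will remain, so add isotopically labeled taurine and glutathione to the matrix and normalize to those, since TIC is heavily influenced by 9-AA itself. Put samples you need to compare on the same slide.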